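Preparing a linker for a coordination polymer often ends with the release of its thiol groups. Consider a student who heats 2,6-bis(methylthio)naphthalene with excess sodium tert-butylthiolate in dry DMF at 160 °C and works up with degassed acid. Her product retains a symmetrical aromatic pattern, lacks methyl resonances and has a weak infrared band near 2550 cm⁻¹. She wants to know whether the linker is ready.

A vanished methyl resonance does not by itself show that sulfur remains attached. This matters for 2,2′-bis(methylthio)biaryls, which hot thiolate can convert into dibenzothiophenes with one sulfur fewer. The student's substrate, however, carries its sulfurs far apart on a single naphthalene and has no biaryl bond, so that closure is unavailable. The conventional interpretation applies. She should assign the infrared band to S–H stretching, identify the product as naphthalene-2,6-dithiol, and check that the SH and aromatic integrals stand at two to six. After the usual purity check, she can use it.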